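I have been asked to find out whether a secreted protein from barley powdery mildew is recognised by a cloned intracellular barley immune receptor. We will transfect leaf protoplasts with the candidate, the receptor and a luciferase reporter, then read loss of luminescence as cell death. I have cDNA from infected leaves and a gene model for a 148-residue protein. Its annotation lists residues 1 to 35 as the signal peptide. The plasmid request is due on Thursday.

My first thought is to express residues 36 to 148, but a negative result would tell me little. Thirty-five residues is long for a signal peptide. If the prediction overshoots, I could remove something needed for stability or recognition, and just four residues can separate a strong response from none. The full-length protein may work, but some effectors are recognised only once the signal peptide is removed. Reading luminescence changes neither risk, so I need a panel.

1. I will clone the complete spliced coding sequence, from native start to stop, so that I can make every version by PCR.
2. I will compare two predictors, such as SignalP and PrediSi. Disagreement, or a length above about 30 residues, makes a boundary doubtful. Mine already qualifies.
3. I will make the full-length protein and deletions of 20, 25, 30 and 35 residues, plus any alternative predicted site. To delete k residues, I add a start codon before coding nucleotide 3k + 1 and continue through the native stop. That means nucleotides 61, 76, 91 and 106. If protoplasts are scarce, full length and the 25-residue deletion come first.
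4. I will use one vector throughout and transfect each version with and without the receptor, beside a known recognised pair.
5. I will repeat this with fresh protoplasts. Reproducible, receptor-dependent loss of signal with any version is evidence of recognition. If full length outperforms the 35-residue deletion, I will suspect that I cut too far.
6. If everything is negative, I will retest in resistant and susceptible barley lines where possible.

These lengths are starting points. The evidence comes from very few effectors and does not show how often either design fails, so my panel is the check for this one. An active truncation will not tell me where the fungus cleaves the protein.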